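A detector adds up all the light in its band, whoever made it. Consider gels of silk and tissue matrix, whose crosslinking is followed by rising fluorescence. The matrix glows too, and dims when the crosslinking reagents go in, possibly through oxidation. Crosslinking then reads low, even negative, because the material's behaviour is credited to the reaction.

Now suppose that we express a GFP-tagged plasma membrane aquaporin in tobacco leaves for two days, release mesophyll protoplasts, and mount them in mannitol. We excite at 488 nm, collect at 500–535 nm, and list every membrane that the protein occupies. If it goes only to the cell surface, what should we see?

Again the specimen has light of its own, which we risk crediting to our label. Chloroplasts are our matrix, although they add signal where the gel lost it. And here is something you couldn't deduce: their green autofluorescence can form a rim. So expect a bright cell surface, quite possibly with rings that suggest a second home in the envelope.

Neither that shape nor chlorophyll's red emission peak excludes an artifact. Image untransformed cells at identical settings, then compare fluorescence lifetimes at the rim, plasma membrane and chloroplast interior. GFP typically gives 2–3 ns, and the background usually less. Without lifetime hardware, unmix spectra against GFP and unlabelled chloroplasts. Consider the envelope only when the ring proves to be GFP.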